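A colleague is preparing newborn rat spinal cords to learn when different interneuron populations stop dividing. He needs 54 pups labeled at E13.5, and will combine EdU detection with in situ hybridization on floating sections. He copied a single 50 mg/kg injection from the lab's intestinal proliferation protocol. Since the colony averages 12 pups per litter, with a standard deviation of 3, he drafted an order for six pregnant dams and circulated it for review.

Most people would begin as he did, with a familiar dose and the usual litter size. However, EdU harms cells over later divisions, and a dose tolerated in a brief labeling experiment can cost pups by term. Injecting later is no dependable protection. I recommend these steps, of which the first matters most.

1. Reduce the injection to 25 mg/kg, counting the sperm-positive day as E0.5. Between 10 and 25 mg/kg, rat litters are little affected and neurons remain easy to detect.

2. Address faint staining at the bench before considering more EdU. Freshly mix, in order, PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Apply this to permeabilized 50 µm floating sections for 30 minutes, after the hybridization.

3. Calculate the treated litter size as m = L × r, where L is the untreated mean and r is the fraction retained. At the reduced dose, assume r is near one. A higher dose needs a pilot to measure r, with lost litters entered as zero.

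4. For about 95% assurance, take the smallest dam count n with n × m − 1.645 × s × √n ≥ 54, where s is the standard deviation. With m = 12 and s = 3, six dams suffice. Hypothetically, losing a quarter of the pups would require eight, and losing half would require twelve. Any additional injection day needs its own litters.

5. Split the order, and compare the first live births with colony records. Inspect the cord labeling, and check timing in the cortex, where early injections should mark deep layers and late ones upper layers. Small litters with strong labeling call for moving toward 10 mg/kg.

The exact threshold is uncertain, and this guidance covers single injections in rats assessed at birth. A full litter does not prove that the labeled interneurons are healthy.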